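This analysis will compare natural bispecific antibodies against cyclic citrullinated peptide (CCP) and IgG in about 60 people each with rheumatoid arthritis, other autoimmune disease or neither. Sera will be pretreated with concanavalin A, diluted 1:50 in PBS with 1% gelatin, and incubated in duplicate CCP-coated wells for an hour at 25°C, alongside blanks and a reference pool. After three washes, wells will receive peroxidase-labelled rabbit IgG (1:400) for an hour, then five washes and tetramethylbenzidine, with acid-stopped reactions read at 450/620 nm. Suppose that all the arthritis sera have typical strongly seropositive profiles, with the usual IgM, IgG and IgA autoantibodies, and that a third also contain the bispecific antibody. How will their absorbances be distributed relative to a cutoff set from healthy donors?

I recognise this as a bridging assay, which infers that one molecule links two different antigens. That works in sera raised against unrelated antigens, provided nothing else can connect the captured antibody to the label. Here the label is IgG, the captured antibody is largely IgG, and every arthritis serum contains rheumatoid factor, which binds IgG Fc and commonly recognises both the human and rabbit forms. Ordinary anti-CCP will coat the well with clustered Fc, rheumatoid factor will bind it, and spare binding sites will collect labelled rabbit IgG. No bispecific molecule is needed.

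Does concanavalin A prevent this? It should remove much of the heavily glycosylated IgM and some IgA, but it leaves most IgG, as it must if the analyte is to survive. IgG rheumatoid factor therefore remains. It bridges less efficiently than IgM, but IgM depletion is also unlikely to be complete. As a rough illustration, removing 95% from a serum at 300 IU/mL leaves 15 IU/mL, presented with a dense layer of captured antibody.

How much bridging would matter? I think very little. Healthy sera deposit almost no anti-CCP, so their cutoff will sit near background even if some contain rheumatoid factor. Neither blanks nor the reference pool would reveal the problem.

I therefore expect most of the arthritis sera, possibly nearly all, to exceed the cutoff, in a broad continuum reflecting anti-CCP level and residual rheumatoid factor. The third with bispecific antibody may read higher on average, but will probably overlap the rest. Before interpreting positives as bispecific, I would mix an anti-CCP-only serum with a rheumatoid-factor-only serum and run the mixture through the whole procedure. Signal from the mixture but neither component would demonstrate the artefact. I would then check whether patient signal survives in monomeric F(ab')2 preparations freed of Fc-bearing antibody.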